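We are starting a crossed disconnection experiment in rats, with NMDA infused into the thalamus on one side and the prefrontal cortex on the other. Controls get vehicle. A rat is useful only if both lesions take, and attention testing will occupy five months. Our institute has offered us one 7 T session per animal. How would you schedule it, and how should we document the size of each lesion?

Most people would wait several days to scan, then trace cresyl violet sections at the end. Waiting gains nothing at 7 T, because the T2 hyperintensity is already well outlined at one hour and shrinks over the following days.

Book that first hour. Run turbo-RARE with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices. At each site, locate the needle tip and multiply total bright area by slice spacing. Vehicle gives only a sliver beside the track, so similarly slight signal on either side flags a probable failure. Do not reject a rat merely because brightness spills beyond the target, as it typically occupies some five times the eventual lesion.

For final sizes, use anti-NeuN at 1:2000 for 18 hours at room temperature, followed by biotinylated secondary, avidin-biotin peroxidase and diaminobenzidine. Sum the neuron-free areas and multiply by section spacing. Cresyl violet also labels glia, so low-power tracing yields about half the volume, and less after survival as long as yours.

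This guidance rests on limited thalamic evidence, and other groups' results vary. Pilot the scans and both stains at each site before fixing cutoffs.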